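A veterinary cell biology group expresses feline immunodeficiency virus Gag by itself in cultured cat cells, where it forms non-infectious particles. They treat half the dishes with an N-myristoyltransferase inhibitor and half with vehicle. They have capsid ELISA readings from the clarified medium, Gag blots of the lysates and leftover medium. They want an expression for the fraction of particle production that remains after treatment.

Gag reaches the medium in particles, P, or in soluble form, S. The ELISA detects both, so it reports T = P + S.

Let p and s be the treated-to-vehicle ratios of those pools, and let f be the particle share of the vehicle signal. The ELISA ratio is then

R = fp + (1 − f)s.

The group wants p. Blocking myristoylation lowers p, but unassembled Gag may still exit and raise s. Even when p is zero, R exceeds one whenever s exceeds 1/(1 − f). Thus R cannot establish even the direction of the particle change, and dividing by cellular Gag does not separate the pools.

They must be separated physically. Clear medium at 3,000 g for 10 minutes, reserve an ELISA aliquot, and spin the remainder through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal pellet proportions, giving

p = treated pellet signal / vehicle pellet signal.

With cellular Gag and viability steady, R above one and p below one suggest blocked assembly with soluble release. This behavior is inferred from HIV-1 Gag, so check the feline protein by assaying above the cushion.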